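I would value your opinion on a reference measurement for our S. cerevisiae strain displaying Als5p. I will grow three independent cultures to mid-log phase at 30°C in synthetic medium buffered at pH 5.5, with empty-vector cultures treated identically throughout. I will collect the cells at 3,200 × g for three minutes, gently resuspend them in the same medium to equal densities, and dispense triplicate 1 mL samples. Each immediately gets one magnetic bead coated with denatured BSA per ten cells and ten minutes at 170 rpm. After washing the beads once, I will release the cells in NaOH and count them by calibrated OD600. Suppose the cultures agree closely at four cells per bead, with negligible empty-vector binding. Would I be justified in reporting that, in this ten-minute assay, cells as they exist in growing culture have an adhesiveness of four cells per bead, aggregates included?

Your empty-vector cultures make a good case that the binding depends on Als5p, and that one wash removes free cells. Keeping the same buffered medium avoids a change in pH or nutrients. NaOH could alter light scattering, but it arrives after binding is over, and a calibration on similarly treated cells covers that. Denatured BSA can encourage bound cells to aggregate, but it is your stated ligand and you explicitly include aggregates. The shaking likewise belongs to the assay you are naming.

The harder part is the phrase "as they exist in growing culture". Are the cells that meet the beads still in that state? Als5p responds to force. Pulling on it exposes an amyloid-forming segment, through which neighbouring molecules cluster into surface patches that strengthen adhesion and aggregation. At 3,200 × g, a yeast cell's buoyant weight is on the order of a hundred piconewtons, comparable to forces that unfold protein domains. The pellet also presses sticky cells together, and even gentle resuspension must pull those contacts apart.

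Because you add beads immediately, any clusters formed would have little time to relax. Activated cells, or clumps left from the pellet, would bring extra cells onto each bead, so four could overstate what the growing culture would give. All three cultures get the same spin and could agree closely while sharing that bias. The empty vector cannot reveal it, having no Als5p to activate. I cannot tell you how large the effect is, and it may be small beside ten minutes of shaking, but nothing in your design measures it.

So I would not use that wording yet. Split each culture, leave one portion unspun, and assay it beside the pelleted portion at matched density and bead ratio. If they agree, your statement is justified, and if they differ, use the unspun value as your reference. Until then, what you can report is four cells per bead, aggregates included, for cells freshly centrifuged and resuspended.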